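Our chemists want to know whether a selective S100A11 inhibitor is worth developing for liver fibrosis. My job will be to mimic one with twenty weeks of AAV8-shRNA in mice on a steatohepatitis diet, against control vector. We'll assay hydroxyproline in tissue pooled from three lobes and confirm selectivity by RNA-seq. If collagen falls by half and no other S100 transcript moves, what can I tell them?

Patchy scarring would be the usual concern, but pooling three lobes deals with that.

The weaker link is that a claim about one protein would rest on a census of RNA. However complete, such a census can't see proteins that are translated less or degraded faster during a long treatment. My supposed model of a selective drug might really model a broader one.

S100A10 is the candidate here, and silencing it alone reduces diet-induced fibrosis. Some of my halving could therefore come from a protein the chemists will deliberately spare, and I'd be overselling their compound.

Long S100A11 knockdown can lower hepatic S100A10 protein even when its mRNA is preserved. That is known only from Pten-deficient mice, and findings on S100A10 vary between labs, so our diet model needs its own check. I'll run paralog-specific blots and RT-qPCR for the pair on eight treated and eight control livers, at one month and again at twenty weeks. If S100A10 drops, I'll add an S100A10-only arm, try a second hairpin, and restore S100A10 to control levels to see how much benefit survives. On the RNA-seq alone, I can tell the chemists only that this treatment reduces collagen, possibly in part through S100A10 loss.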